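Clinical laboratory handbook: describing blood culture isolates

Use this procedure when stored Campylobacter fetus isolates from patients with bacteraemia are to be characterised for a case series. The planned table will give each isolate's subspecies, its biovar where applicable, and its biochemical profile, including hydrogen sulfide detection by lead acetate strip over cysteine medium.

1. Assign subspecies by PCR, since glycine tolerance can mislead. Subsp. venerealis requires nahE and ISCfe1, with ISC2 primers preferred.
2. Reread all 72-hour negatives at five days. Among cattle isolates, this recovers most biovar intermedius that would otherwise pass as venerealis. Tabulate both readings to learn whether human isolates also lag.
3. For subsp. venerealis still negative, amplify the L-cysteine transporter, because waiting can leave intermedius undetected.
4. Within that subspecies, list strip positives as intermedius, 310 bp isolates as venerealis, and 714 bp isolates as "intermedius genotype, strip-negative."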